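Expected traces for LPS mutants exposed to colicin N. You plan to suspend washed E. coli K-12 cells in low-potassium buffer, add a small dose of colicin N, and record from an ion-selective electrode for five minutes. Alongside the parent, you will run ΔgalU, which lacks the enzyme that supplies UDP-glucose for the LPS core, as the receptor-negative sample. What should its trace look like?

Expect potassium release almost like the parent's. Removing a sugar's supply gene need not have the same effect as removing the transferase that attaches it. The transferase mutants ΔwaaG and ΔwaaF give no toxin-induced efflux over seven minutes at 37°C with 100 molecules per cell. Replace ΔgalU with one of them, preferably ΔwaaF, which is also resistant by growth, where the other two mutants are partly sensitive. Run the replacement and parent with and without toxin at your own dose and duration. Accept the control when the parent responds and the mutant matches its untreated trace.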